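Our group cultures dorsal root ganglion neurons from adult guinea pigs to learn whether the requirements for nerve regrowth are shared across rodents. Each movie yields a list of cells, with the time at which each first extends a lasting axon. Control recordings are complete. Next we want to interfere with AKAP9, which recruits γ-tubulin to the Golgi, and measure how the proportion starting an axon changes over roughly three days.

Begin with what produces an entry on that list. Let N be the number of initially axonless neurons, s the fraction remaining viable, and p the probability that a viable neuron initiates. Ignoring cells that grow and then die, the expected count is N × s × p. Dividing by N gives s × p, so halving survival looks exactly like halving initiation.

The obvious reagent, a Golgi-binding AKAP9 fragment that displaces the native protein, lowers s during long recordings of adult rat neurons. Discarding dead cells does not fully repair this, because survivors may be weak expressers with little displacement. You therefore need a perturbation that preserves s yet acts in time to alter p.

Marked CRISPR knockout is the better choice. Despite depending on protein turnover, it reduces AKAP9 in rat neurons by 48 hours and blocks initiation through 64 hours. The procedure follows from these requirements.

1. To act early, nucleofect before plating. Use about a million cells with membrane GFP and BFP-marked Cas9 targeting guinea pig AKAP9, at 0.5–1 µg per plasmid and no more than 2 µg combined. Replace the medium after two hours.
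2. To establish baseline s and p, include a non-targeting guide. Independent targeting guides strengthen the comparison.
3. To verify the perturbation, stain AKAP9 and GM130 at 48 hours. Test γ-tubulin recruitment by proximity ligation with GM130 against time-matched controls.
4. To observe both death and growth, film every 10–20 minutes from 24 to 64 hours with 20–50 ms exposures.
5. Score blind and estimate p per animal as initiators divided by viable, initially axonless neurons. Report deaths and pre-existing axons separately, and confirm comparable s.

The rat timings rest on limited evidence, so pilot depletion and survival in your species. Because knockout affects the entire cell, use the fragment at about 24–36 hours to examine the Golgi pool specifically.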